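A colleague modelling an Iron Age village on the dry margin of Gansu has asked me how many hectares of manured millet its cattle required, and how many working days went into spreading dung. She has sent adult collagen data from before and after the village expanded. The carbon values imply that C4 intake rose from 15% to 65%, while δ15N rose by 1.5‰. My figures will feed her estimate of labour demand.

Every hectare I calculate assumes that the extra C4 food was a manured crop. If I convert it straight into field area, I may invent a workforce for cattle that simply grazed different weeds. Uncultivated C4 herbs in this sort of grassland can sit a couple of per mil above C3 herbs in δ15N.

My first calculation must therefore be: residual = observed rise − wild offset × change in C4 fraction. With a provisional offset of 2.3‰, that is 1.5 − 2.3 × 0.50, or 0.35‰. Allowing 1–5‰ for different species moves it between +1.0‰ and −1.0‰. I still need to add the errors in diet and group means, and weight intake by nitrogen content if the forages differ.

Support for the offset varies between places, so I will also run zero and negative values, check the slope of δ15N against C4 fraction in contemporary wild herbivores, and request charred millet values.

Unless a clear surplus survives, her model needs a scenario with no manured fodder and no associated labour. Any hectare figures will be labelled as conditional.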